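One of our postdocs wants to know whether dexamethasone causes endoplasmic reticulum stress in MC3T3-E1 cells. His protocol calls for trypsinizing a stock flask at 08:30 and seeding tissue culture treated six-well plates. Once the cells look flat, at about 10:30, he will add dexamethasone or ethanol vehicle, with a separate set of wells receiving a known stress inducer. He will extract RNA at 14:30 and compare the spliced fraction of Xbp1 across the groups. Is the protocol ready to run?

Only six hours separate seeding from extraction. In MC3T3-E1 cells, routine passaging causes substantial Xbp1 splicing with no stressor added, and it peaks at about that time. Even the ethanol wells will look stressed. A flat appearance at 10:30 is no sign of recovery, because attachment and spreading themselves drive at least part of the response.

The vehicle control will reveal this background but cannot remove it. The spliced fraction cannot exceed 1, so a raised baseline leaves less room for induction, and dexamethasone could appear to do less than it really does. Subtracting the vehicle value would assume that the two responses simply add, which is not established.

Changing the handling will not solve it either. Dissociation with EDTA alone gives about as much splicing as trypsin, and plastic without tissue culture treatment leaves about half the response. Waiting does solve it, since splicing returns to baseline by 24 hours.

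He should revise the protocol as follows.

1. Seed all groups from one suspension at 10:30 on the first day, using the same type of plate throughout.
2. Leave the cells for a full 24 hours. An evening seeding followed by morning dosing is not known to be long enough.
3. At 10:30 on the second day, add dexamethasone, ethanol or the known inducer to the wells the cells are already in. Collect any pretreatment baseline at this point.
4. At 14:30, lyse the treated and vehicle wells together, so that they share the same time since plating.
5. For each well, divide spliced Xbp1 by the sum of spliced and unspliced Xbp1. Compare dexamethasone with ethanol as a measure of IRE1 activation, and use the known inducer to confirm that the assay responds.

The four-hour exposure and the controls can stay as they are. He should run the experiment with seeding moved to the previous morning.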